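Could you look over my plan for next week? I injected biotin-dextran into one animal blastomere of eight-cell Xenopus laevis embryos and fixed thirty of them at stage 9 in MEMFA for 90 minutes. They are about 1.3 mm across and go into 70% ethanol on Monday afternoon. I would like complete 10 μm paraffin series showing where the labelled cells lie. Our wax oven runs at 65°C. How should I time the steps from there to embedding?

Late on Tuesday, once they have had 24 hours in 70% ethanol, give them an hour each in absolute ethanol and absolute isopropanol. Then leave them in pure xylene for 12–16 hours. On Wednesday morning, infiltrate for an hour in your 65°C oven and embed.

Their diameter suggests a quick clearing, and textbooks warn of brittleness, but blastulae are full of yolk and are said to cut better after a whole night in xylene. Your tracer will remain detectable. This advice is experience rather than measurement, so section a few spares first and confirm that the yolk holds.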